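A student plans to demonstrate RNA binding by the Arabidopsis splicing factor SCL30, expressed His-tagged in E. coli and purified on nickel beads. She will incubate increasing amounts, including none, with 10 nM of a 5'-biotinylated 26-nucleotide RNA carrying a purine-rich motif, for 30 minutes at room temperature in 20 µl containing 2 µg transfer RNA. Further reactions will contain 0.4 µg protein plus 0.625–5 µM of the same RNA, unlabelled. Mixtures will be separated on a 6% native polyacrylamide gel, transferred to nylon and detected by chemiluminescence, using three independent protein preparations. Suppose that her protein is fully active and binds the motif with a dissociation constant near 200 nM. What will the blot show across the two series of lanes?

The concentrations set the expectation. SCL30 is roughly 30 kDa, so 0.4 µg in 20 µl is about 0.65 µM, around three times the dissociation constant and far above the 10 nM probe. The unlabelled RNA runs from about one to eight times the protein concentration, which is enough to compete effectively.

One concern is that SCL30 has an arginine-rich region, left unphosphorylated by E. coli, that could stick to any RNA. An identical competitor would displace such binding too. However, the transfer RNA is roughly 4 µM, a more than thousandfold excess over the probe by mass, and should absorb much of that weak electrostatic binding. It may raise the apparent dissociation constant somewhat, but abolishing the shift would require it to sequester nearly all the protein. Since motif binding is given, this concern limits the claim rather than changing the pattern.

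The same positive charge could slow the complex or hold some near the wells, particularly at the highest protein amounts. Bound RNA offsets that charge and a 6% gel is fairly open, so this is more likely to affect band position and sharpness than to conceal binding. The terminal biotin is unlikely to obstruct the motif, and nylon retains both free and bound probe once crosslinked.

The blot should therefore show only free probe without protein, then a progressively stronger retarded band and weaker free band as protein increases. Half shifting should occur near 0.12 µg, or somewhat higher with transfer RNA present, and up to roughly three quarters should shift at 0.4 µg. Across 0.625, 1.25, 2.5 and 5 µM competitor, the ideal bound fractions are roughly 60%, 40%, 23% and 13%, so the shift fades as free probe returns, probably leaving a faint residual band. This demonstrates RNA binding, while a claim of sequence specificity would need a motif-mutant competitor.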